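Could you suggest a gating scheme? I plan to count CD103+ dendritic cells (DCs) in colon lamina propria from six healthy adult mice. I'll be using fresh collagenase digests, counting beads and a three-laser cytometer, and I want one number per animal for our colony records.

Since markers alone will name your cells, ask whether anything else locally wears them. A zebrafish pacemaker reporter, for example, also marks the heart's covering, which in one mutant passes for extra pacemaker tissue.

Colon has such a problem in its CD64−CD24+CD103−CD11b+ gate. About 30% is CD14+, part DC and part macrophage, and CD14 with CD26 is needed to tell which. But to inflate a count, the impostor must satisfy every gate. Those macrophages lack CD103, so they can't enter yours.

Use the ordinary scheme. Take live, single, lineage-negative CD45+MHCII+ cells, exclude Ly6C+ and CD64+ events, and gate CD11c+CD24+ cells. Then select the CD103+ population and convert its events to cells per colon with your beads.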